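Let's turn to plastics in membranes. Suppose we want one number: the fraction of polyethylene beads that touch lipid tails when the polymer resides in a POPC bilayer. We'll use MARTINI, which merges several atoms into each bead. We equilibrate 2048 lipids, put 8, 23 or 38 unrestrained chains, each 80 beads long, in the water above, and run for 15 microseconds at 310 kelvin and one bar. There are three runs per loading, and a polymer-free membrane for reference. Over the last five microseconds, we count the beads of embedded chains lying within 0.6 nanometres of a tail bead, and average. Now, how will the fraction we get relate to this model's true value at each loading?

In MARTINI, polyethylene is a flexible string of oily beads much like those in lipid tails. Water is a very poor solvent for it, so chains collapse, stick together and, once they breach the headgroups, move into the bilayer for good. Inside, chemical similarity doesn't guarantee mixing. Threading a long chain among aligned tails costs entropy, so we expect the polymer to collect between the leaflets in fluid lenses, whose interior beads touch no lipid.

We might wonder whether clumps formed in the water would simply persist, so that we end up measuring our starting arrangement. For that to bias the fraction much, the chains would have to prefer being dispersed yet be unable to separate in the time available. But the strong drive holding a clump together in water disappears once it is surrounded by tails, and these smooth chains slide past one another readily. Our patch has 1024 lipids per leaflet, making it about 26 nanometres wide. With a rough diffusion coefficient of 1 to 10 square nanometres per microsecond, a chain travels some 6 to 20 nanometres in the ten microseconds we discard. Even all 38 chains would make a droplet only about 9 nanometres across. An embedded clump therefore has time to flatten, rearrange and shed chains if that is favourable, and early clumping mostly hastens an aggregation that would happen anyway. Any chains still in the water are left out of our count, so they don't enter the average as zeros.

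We should therefore get a fraction close to the model's true value at each loading, with the three runs indicating the sampling error. It should be highest with 8 chains and fall at 23 and 38, as larger lenses bury more of their beads.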